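A treatment that changes how a signal is produced can seem to change the process under study. Enzymologists meet this when following a slow reaction by the fading fluorescence of its cofactor, NADPH. The inhibitor indomethacin itself dims that fluorescence, and calculated activities can come out negative or inflated. Recalibration cannot rescue them, so the product is measured directly.

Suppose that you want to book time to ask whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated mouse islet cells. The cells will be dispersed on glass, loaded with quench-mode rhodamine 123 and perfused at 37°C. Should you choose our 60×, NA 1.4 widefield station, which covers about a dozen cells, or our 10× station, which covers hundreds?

Your inhibitor targets the structures that emit most of the light, and any direct effect on a bright source can swamp a small signal. Your equivalent of the slow reaction is dye leaving the cytosol, seen against mitochondria at least ten times brighter. Dimming them by 5% can resemble losing half the cytosolic dye, which you would score as hyperpolarization.

Oligomycin causes such dimming in insulinoma lines, possibly by altering mitochondrial structure. In your primary cells it is a suspicion to test. Unlike the enzymologist, you can keep your fluorophore, because the troublesome light comes from a separate place.

Book the 60× station, and read potential from nuclei, whose dye follows the cytosol's. Use a maximum projection of the high-pass-filtered series to find nuclear regions that remain free of mitochondria, then measure them in unfiltered, background-subtracted frames. Check that 1 µM FCCP brightens them. Keep a separate mitochondrial trace to reveal dimming, and accept an oligomycin hyperpolarization only if the nuclear trace falls.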